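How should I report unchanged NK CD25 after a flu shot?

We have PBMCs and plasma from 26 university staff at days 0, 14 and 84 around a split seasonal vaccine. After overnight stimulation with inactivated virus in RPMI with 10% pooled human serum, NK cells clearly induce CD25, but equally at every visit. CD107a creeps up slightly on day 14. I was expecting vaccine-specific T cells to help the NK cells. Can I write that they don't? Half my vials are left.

Not from those markers. Your serum pool brings its own anti-influenza IgG, which raises both from day 0 onward, so your pattern is expected even when vaccination has an effect. CD25 induction drops if you remove IgG or block the type I interferon receptor, but not noticeably if you neutralize IL-2. The readout you want is IFN-γ, which requires IL-2 and persists without IgG.

Here is how I would spend the remaining vials.

1. Divide one tested serum lot. Put one part through protein G Sepharose, sterile-filter it and look for about 95–98% less anti-influenza IgG by ELISA. Make a 10% medium from each part.
2. Thaw each person's visits together and rest them 4–6 hours without cytokines. Prioritize days 0 and 14, as the boost fades by day 84.
3. Plate 200,000 cells per well in both media, with and without virus, including anti-CD107a. Add monensin and brefeldin A at 15 hours and stain at 18. If signals are weak, add 12.5 pg/ml IL-12 and 10 ng/ml IL-18, with cytokine-only controls.
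4. Subtract each matched control. Day 14 minus day 0 within a medium is your cellular change, and intact minus depleted is the IgG contribution.
5. Break the results down by cytomegalovirus serostatus and CD57. Seropositive people show little antigen-driven IFN-γ gain, so include wells with 5 ng/ml IL-12 plus 50 ng/ml IL-18, where their enhancement appears.
6. Test vaccine-induced antibody by culturing day 0 cells with the donor's day 0 or day 14 plasma and split antigen for six hours. CD107a can rise after intramuscular vaccination, though unexplained falls also occur. Keep any other vaccine type separate, and see whether the result holds with whole virus or 18 hours.

Don't count on depletion to reveal a hidden CD25 or CD107a boost, as that hasn't been shown. Experience also differs among labs, so make sure that in your hands depletion reduces those two but spares IFN-γ, and that anti-IL-2 reduces IFN-γ against an isotype control.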